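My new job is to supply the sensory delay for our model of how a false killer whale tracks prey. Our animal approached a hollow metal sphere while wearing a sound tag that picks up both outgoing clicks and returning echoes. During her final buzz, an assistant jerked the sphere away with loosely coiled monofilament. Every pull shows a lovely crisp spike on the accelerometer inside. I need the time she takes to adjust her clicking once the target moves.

Ordinarily I would count from that spike, but it marks the monofilament straightening and the sphere spinning into line, which barely affect the echo. I could feed the model an extra 100 ms or so, perhaps as much as the delay itself. Integrating won't rescue me, because tilt leaks gravity into the signal.

Instead I will plot her echo envelopes as range against click time and put zero at the point of the V, where the sphere starts gaining distance. Blurred or gradual reversals go out. Using 50 ms bins, I will find when the fraction of positive changes in click interval first exceeds chance after zero. Chance comes from 1,000 random pairings that lend one trial's buzz-start-to-zero delay to another.

The sensor still tells me how hard each jerk was, as RMS acceleration, minus gravity, over 500 ms from the spike.

I must measure our actual lead and verify that echo level and slope scarcely change within it. Rounded points, or responses at or before zero, would call for a second estimate from the first slope change.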